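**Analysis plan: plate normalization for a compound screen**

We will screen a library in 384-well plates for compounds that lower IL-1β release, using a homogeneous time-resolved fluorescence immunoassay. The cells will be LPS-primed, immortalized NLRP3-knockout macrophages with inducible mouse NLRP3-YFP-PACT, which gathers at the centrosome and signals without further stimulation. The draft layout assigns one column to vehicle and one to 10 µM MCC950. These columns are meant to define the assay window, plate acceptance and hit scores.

Fill the inhibited column with oridonin instead of MCC950. This clustered fusion resists MCC950 in these cells despite its unmutated binding site, and changing the detection instrument does not change what the cells release. The draft's two columns would read almost alike, collapsing the window and causing sound plates to fail.

Select the reference dose from 0.5–2.5 µM oridonin, a range that suppresses the fusion dose-dependently. Take the highest dose that spares a trimerized pyrin domain, and confirm the stock on R258W cells. Dispense reference and library compounds 30 minutes before LPS and inducer, then sample supernatants after about 11 hours.

Score each well as 100 × treated/vehicle on its own plate, and calculate plate quality from the vehicle and oridonin columns. Counterscreen hits on the pyrin trimer, which lacks NACHT, to flag effects on priming, viability or downstream steps.

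Do not describe the screen as NACHT-independent because MCC950 fails. That claim would need a Walker A mutant that stays active at similar expression. All plates will be accepted or rejected against the oridonin reference.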